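When a measurement responds to two things, a sample rich in one can be credited with the other. In zebra finches, the activity gene ZENK is used to map brain areas that respond to song. Playback also sets birds hopping, which induces the gene, so movement areas can pass for auditory ones unless still listeners are compared with still controls.

Likewise, a blood marker of bone breakdown can be high in dense-boned mice whose resorbing cells barely function, probably because those cells are so numerous. Measuring resorption per cell in culture separates performance from abundance.

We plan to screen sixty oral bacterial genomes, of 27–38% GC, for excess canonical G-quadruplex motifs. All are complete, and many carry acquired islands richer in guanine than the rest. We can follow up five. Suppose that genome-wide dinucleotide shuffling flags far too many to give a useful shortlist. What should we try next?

These enrichment scores also have two inputs, and ranking will reward either. One is the arrangement of guanines into motifs. The other, corresponding to hopping or cell number, is local guanine supply, with which chance motifs rise steeply. A global shuffle levels that supply and predicts too few. Tightening the significance threshold could simply shortlist the patchiest genomes.

Change the spatial scale of the null, since apparent excesses at low GC often lie in G-rich patches extending a kilobase or more. Unlike restless birds, the patches can stay in the comparison. Shuffle each 1-kb window separately, preserving dinucleotides, rejoin the windows in order, and count on both strands, for about 1,000 randomizations. Expect most of the original calls to disappear, and choose your candidates from the survivors.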